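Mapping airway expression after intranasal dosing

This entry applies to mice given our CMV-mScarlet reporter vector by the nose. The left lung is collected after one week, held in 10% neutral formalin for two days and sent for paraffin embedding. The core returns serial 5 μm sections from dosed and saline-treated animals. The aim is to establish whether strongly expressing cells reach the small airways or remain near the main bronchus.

Rushing into immunostaining would treat the reporter as dead when it may still be visible, turning an hour's job into two days. Image it directly first.

1. Set aside adjacent sections, because some may need antibodies.
2. Warm dosed and saline slides at about 60°C until the wax just melts, then use two 3-minute xylene baths to remove it.
3. Rehydrate for 3 minutes each in 95% ethanol, 75% ethanol and water to prepare for aqueous mounting.
4. Mount in DAPI antifade without retrieval, blocking or antibodies. A fraction of abundant mScarlet is enough to see, but hot retrieval may eliminate it.
5. Find airways by DAPI and promptly capture widefield red images just below saturation. Match the saline exposure so that background is comparable.
6. Accept cellular signal clearly above the control. Objects that are also green are probably autofluorescent.
7. Immunostain a neighbor for blank or uncertain results, or for counts that include dim cells, since direct imaging can miss expression.

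Experience elsewhere is inconsistent, even with high expression. Validate each new reporter or processing schedule by comparing unstained and immunostained neighbors from a known positive block.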